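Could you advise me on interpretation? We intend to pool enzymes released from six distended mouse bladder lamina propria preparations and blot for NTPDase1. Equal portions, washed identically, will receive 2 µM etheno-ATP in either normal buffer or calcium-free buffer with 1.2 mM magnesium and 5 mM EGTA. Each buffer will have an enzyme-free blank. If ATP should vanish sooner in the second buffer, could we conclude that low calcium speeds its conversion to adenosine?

A reviewer's first thought would be chemical breakdown of the substrate, but your blanks will account for that.

I'd hesitate over extending a result for the first reaction to everything downstream. Where a pathway is shared among several enzymes, each has its own response to the medium. The change that opens the entrance can close a later step, leaving material stranded partway.

For you, the stranded material would be ADP. You might report quicker conversion of an active nucleotide to adenosine when much of it is becoming another receptor agonist and staying there. A strong NTPDase1 band wouldn't settle the matter, since it doesn't show which enzyme does the work.

In this particular mixture, chelating calcium while keeping magnesium can accelerate ATP hydrolysis and at the same time block ADP hydrolysis. There may be a calcium-restrained ATPase alongside a calcium-dependent ADPase, but that is unproven, and experience elsewhere is mixed. Please check it in your pool.

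Run 2 µM etheno-ADP as a separate substrate in both buffers at 37°C. For each substrate, take samples every two minutes for the first ten and then out to an hour, quench them in cold pH 4 buffer, and quantify every species, including adenosine. Don't take normal AMP formation from ATP as reassurance, because ENPP enzymes could make it directly. Judge the second step by whether supplied ADP falls and yields AMP.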